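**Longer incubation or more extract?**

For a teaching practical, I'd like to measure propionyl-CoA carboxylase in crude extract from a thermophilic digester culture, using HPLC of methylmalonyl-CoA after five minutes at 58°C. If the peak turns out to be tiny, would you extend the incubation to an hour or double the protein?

Keep it short, since thioesters hydrolyze, usually faster when hot. Slight evidence from one thermophile shows that scant thioester can accompany labeled free methylmalonate, so your readout might miss activity too. Before adding protein, follow about 0.1 mM methylmalonyl-CoA for ten minutes at 58°C, with and without extract, leaving out propionyl-CoA. If it survives, try more extract and check linearity. If it mostly becomes succinyl-CoA or succinate, measure those instead. If it hydrolyzes, or your signal stays too faint, try [¹³C]bicarbonate and look for labeled methylmalonate by GC-MS.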